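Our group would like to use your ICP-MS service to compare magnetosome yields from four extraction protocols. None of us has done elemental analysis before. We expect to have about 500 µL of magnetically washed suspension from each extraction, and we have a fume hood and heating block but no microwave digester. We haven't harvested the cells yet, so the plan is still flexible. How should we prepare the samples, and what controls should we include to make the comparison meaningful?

Digest the suspensions in nitric acid on your heating block and compare total iron per gram of starting cells. Magnetosomes don't need a microwave digester.

Your key control is lysis efficiency. Unbroken cells follow the magnet, carrying unreleased crystals and other iron that would otherwise wash away, so poorer lysis can look like higher yield. At 90% lysis, iron could overstate free magnetosomes by roughly a third, depending on how many cells carry over. Count cells before and after every extraction, using a permeant DNA stain with microscopy or flow cytometry.

Harvest one well-mixed culture and split it into at least twelve equal pellets, giving three independent extractions per protocol. Keep extra pellets for dry weight and whole-cell iron, so you can also report percentage iron recovery. Wash all extracts identically, finishing in ultrapure water, and record their final volumes.

Vortex each suspension immediately before taking 100 µL, since settling is an easy way to ruin the comparison. Add 1 mL of concentrated trace-metal-grade nitric acid in a polypropylene digestion tube. Leave it loosely capped in the hood for 30 minutes, then heat at 90 to 95 °C for two hours. Cool, slowly add 200 µL of 30% hydrogen peroxide, and reheat for 30 minutes once bubbling subsides. The digest should be clear, with nothing collecting against a magnet. If dark specks remain, cool, add 300 µL of concentrated hydrochloric acid and reheat, still vented.

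Make up to 50 mL with ultrapure water, giving roughly 2% acid by volume. Send us one trial digest first so we can choose any further dilution, and tell us which acids you used.

Include three reagent blanks, a cell-free run of each protocol to catch iron from buffers and equipment, and a duplicate sample spiked with iron standard before digestion, aiming for 90 to 110% recovery. Digesting a known mass of magnetite checks dissolution. Save the supernatants and washes too, as they show where missing iron went. Avoid steel tools and glassware where possible.

Before declaring a winner, search leftover suspension for whole cells, ideally across many low-magnification TEM fields. If any remain, thoroughly disrupt and rewash one aliquot, and only rewash another. Extra iron loss as the cells disappear suggests they inflated the yield.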